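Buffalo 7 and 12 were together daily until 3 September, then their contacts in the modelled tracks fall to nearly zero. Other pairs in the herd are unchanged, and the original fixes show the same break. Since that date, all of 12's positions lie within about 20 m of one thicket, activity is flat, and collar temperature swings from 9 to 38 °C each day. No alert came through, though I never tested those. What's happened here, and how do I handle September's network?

Buffalo 12 has almost certainly either lost its collar or died around 3 September. A collar on a live animal is buffered by body heat, so that temperature swing, with no movement, means it is following its surroundings. An untested alert's silence tells you nothing.

Send a team to the last position with a VHF receiver and a ranger. If there is a carcass, leave it untouched and call the vet, given the possibility of anthrax.

- A dropped collar is suggested by normal movement ending abruptly, and confirmed by a failed strap or by seeing 12 alive. Look near 7 first.
- Death is suggested by days of slowing, or a burst of activity followed by gradual cooling, although only the visit will settle it.

Either way, end 12's record at the last clearly normal fix and refit its track without the later positions. Treat its subsequent contacts as missing rather than zero, and remove any false contacts from animals passing the thicket.

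For September, I would leave 12 out, since two or three days is too little for reliable links. Drop it from comparison months too when comparing network measures, or 7 will look artificially less social. Its earlier data remain valid.

Finally, screen the other collars for stationary clusters and test the mortality alert, including who receives it.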